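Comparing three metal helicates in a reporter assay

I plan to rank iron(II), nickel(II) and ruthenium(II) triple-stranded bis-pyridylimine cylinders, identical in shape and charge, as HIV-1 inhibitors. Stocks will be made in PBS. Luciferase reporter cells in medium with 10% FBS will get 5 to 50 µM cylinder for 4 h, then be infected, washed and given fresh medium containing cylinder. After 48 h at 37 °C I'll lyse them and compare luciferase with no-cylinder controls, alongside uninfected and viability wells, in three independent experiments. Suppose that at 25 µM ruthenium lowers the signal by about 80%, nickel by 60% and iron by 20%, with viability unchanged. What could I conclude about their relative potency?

Your comparison borrows an assumption from testing stable organic drugs, which is that the concentration you add is roughly what the cells experience throughout. These cylinders are held together by metal coordination, so identical shape and charge do not guarantee identical lifetimes.

Ruthenium(II) is very inert to ligand exchange and should remain intact. Nickel(II) can exchange ligands, but binds these nitrogen donors strongly and is likely to be reasonably persistent. Iron(II) is the vulnerable one. Once an arm comes loose, the imine can hydrolyse and the iron can oxidise and be captured by phosphate or serum proteins, making the loss irreversible. Your PBS stock could start deteriorating before dosing, and two days in warm medium gives much more opportunity.

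The loss needed is well within reach. Assuming a simple dose-response curve with a slope of one, your figures imply rough IC50 values of 6 µM for ruthenium, 17 µM for nickel and 100 µM for iron. Iron could thus be as potent as nickel if its effective exposure were about a sixth of nominal, or as ruthenium at about a sixteenth. A half-life of a few hours, plausible for iron here, could produce losses of that order. Replacing the medium after infection only restarts the decay, and unchanged viability would not reveal it.

You could conclude that apparent activity at 25 µM nominal runs ruthenium, then nickel, then iron under this protocol. You could not conclude that the intact iron cylinder is intrinsically weaker, because its poor showing probably reflects breakdown in substantial part. Before ranking potency, follow all three by UV-visible spectroscopy in PBS and in phenol-red-free complete medium at 37 °C for 48 h, watching especially iron's purple band near 570 nm. Then use freshly made stocks, and compare dose-response curves against measured intact exposure, shortening treatment or replenishing the compound as needed.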